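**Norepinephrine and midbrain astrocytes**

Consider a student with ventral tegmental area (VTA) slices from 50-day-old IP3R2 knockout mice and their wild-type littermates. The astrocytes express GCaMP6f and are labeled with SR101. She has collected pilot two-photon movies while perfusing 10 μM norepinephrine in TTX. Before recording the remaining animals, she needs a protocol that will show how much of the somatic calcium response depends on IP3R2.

Her first task is to establish that her wild types respond. This dose can recruit nearly every VTA soma, yet some preparations show nothing obvious even at 40 μM, and the disagreement between laboratories is unexplained. If hers are quiet, hippocampal astrocytes provide a positive control. A weak ATP response is no reason to discard a slice.

She should then compare response size and shape. Most knockout somata may still respond, with a plateau roughly a third as high as the wild-type oscillations, so a tally of responders can conceal most of the effect.

1. Locate expressing, SR101-positive somata at 820 nm, where GCaMP6f fluorescence does not depend on calcium.
2. Switch to 920 nm for three baseline recordings and a three-minute application.
3. Compute ΔF/F0 = (F − F0)/F0 with a pre-drug F0. A sliding baseline could erase plateaus.
4. Mark onset where the whole-field signal exceeds its baseline mean by two standard deviations, and analyze the next minute, after which activity declines.
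5. Score somata exceeding their baseline mean by four standard deviations as responders.
6. Compare maximum amplitude and area under the curve as ratios to wild type, and display traces. Omit peak frequency, since knockout peaks separate poorly.

To examine mechanism, she can wash out, reapply norepinephrine with a blocker, and compare second-to-first response ratios against blocker-free slices. Prazosin (10 μM) should nearly eliminate wild-type responses. Knockout responses should vanish with 2-APB (100 μM) or cyclopiazonic acid (50 μM, begun immediately after the first application). They should survive BTP-2 (25 μM), which controls for the effect of 2-APB on store-operated entry.

Other IP3 receptors probably supply the remaining signal, but the drugs are imperfect and the knockout evidence is narrow. She must verify the pattern herself, and cannot assume it extends to other ages, regions or natural release.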